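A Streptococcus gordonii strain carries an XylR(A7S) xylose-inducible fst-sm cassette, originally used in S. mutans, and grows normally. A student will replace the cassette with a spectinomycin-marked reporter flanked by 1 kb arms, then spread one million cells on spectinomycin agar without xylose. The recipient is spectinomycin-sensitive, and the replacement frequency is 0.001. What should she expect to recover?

A conditional toxin has been moved between species, which can upset the balance that makes it selective. Indeed, A7S gives virtually no counterselection in S. gordonii, although A7T gives about a thousandfold and the two are equal in S. mutans. Differing repressor stringency is a possible explanation. In a markerless replacement, this would bury the recombinants under parental colonies.

For that failure to matter, though, the toxin must be responsible for removing the parents. Here spectinomycin removes them, and the toxin is never induced. The count would be the same with either allele.

She should expect about 1,000 colonies, nearly all carrying the reporter. She can use the strain as it is, include the ordinary no-DNA control, and verify a few colonies by junction PCR and sequencing.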